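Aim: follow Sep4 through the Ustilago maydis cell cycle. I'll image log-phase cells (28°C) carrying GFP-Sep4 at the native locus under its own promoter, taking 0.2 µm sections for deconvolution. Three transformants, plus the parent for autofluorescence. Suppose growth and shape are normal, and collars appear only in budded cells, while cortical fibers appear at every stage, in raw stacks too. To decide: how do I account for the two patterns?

If the interpretation proved wrong despite clean controls, the likeliest source would be the tagging step. The parent excludes autofluorescence, the raw stacks exclude fibers created by deconvolution, and three transformants make a chance integration defect improbable. However, all three carry the same fusion, so none could reveal GFP driving Sep4 into fibers that the untagged protein never forms.

For that to explain the result, the tag would have to create an ordered cortical structure at every stage while leaving collar assembly, growth and shape intact. This is possible, since some GFP variants dimerize weakly and can promote bundling. However, the native locus and promoter make overexpression, the usual driver of such artifacts, unlikely. Correctly timed collars indicate that the fusion assembles and responds to regulation, and normal morphology argues against substantial septin sequestration. Misfolded protein would also more typically form puncta or clumps, whereas forming filaments along membranes is ordinary septin behavior. An effect on fiber thickness or abundance is more plausible than their outright creation.

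The two patterns are best explained as two coexisting Sep4 assemblies under different regulation. The collar is a stage-specific scaffold at the mother-bud neck and so appears only in budded cells. The cortical fibers are present throughout the cycle and do not require budding. Their presence at every stage does not show that individual fibers persist or that they supply the collar, which would require time-lapse or photobleaching measurements. Immunostaining untagged cells would independently confirm the fibers, but the present observations support this reading.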